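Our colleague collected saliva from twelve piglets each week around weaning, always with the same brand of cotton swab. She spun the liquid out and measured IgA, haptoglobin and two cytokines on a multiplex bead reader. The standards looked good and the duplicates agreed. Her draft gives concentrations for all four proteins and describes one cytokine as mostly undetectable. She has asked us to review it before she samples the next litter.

These readings come from whatever the swab releases, and absorbents can retain some proteins while passing others. Using one brand throughout therefore doesn't ensure good recovery, and the missing cytokine may still be in the cotton. She should split saliva collected without swabs, spin equal portions through each candidate material and through none, and assay all four targets. Recovery is 100 × absorbent concentration / no-absorbent concentration, with spiked saliva if a target is too scarce. For each protein she should choose a material with high, consistent recovery, even if that means several swabs per piglet.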